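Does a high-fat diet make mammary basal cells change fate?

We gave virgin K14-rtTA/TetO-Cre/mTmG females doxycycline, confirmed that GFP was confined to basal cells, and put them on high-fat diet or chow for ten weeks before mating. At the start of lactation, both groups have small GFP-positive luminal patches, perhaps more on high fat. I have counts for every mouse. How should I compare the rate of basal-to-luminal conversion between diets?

Best answer: Your counts are not yet conversion rates. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during pregnancy without doxycycline, and this leak could explain all your patches. Your virgin check and ten-week wait both came before the period when it occurs. Staining for K14 won't settle it, because a brief burst of Cre leaves a permanent mark in a cell that later looks entirely luminal.

Start by putting never-induced females with all three transgenes on each diet. Collect them at the same parity and lactation day as the traced mice. Induced mice on chow cannot serve as this control, since a difference between diets might be a difference in leak.

For every mouse, count luminal clones per amount of epithelium, and record clone sizes and the labeled fraction of luminal cells. Within each diet, subtract the never-induced mean from the induced mean. Compare those two excesses, with mice as replicates. If neither is distinguishable from zero, you have no evidence of conversion on either diet.

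Also look beside each clone for green basal cells. Their absence favors recombination within the luminal lineage, while their presence tells you little if most basal cells are green.

An excess could still come from rare luminal cells labeled during the pulse. To check it, label nearly all luminal cells with K8-rtTA, including never-induced controls for that driver, and see whether unlabeled cells dilute them through pregnancy. Score ducts and alveoli separately. The fraction should hold steady in normal glands. If it falls, exclude expansion of luminal cells that escaped labeling.

Real conversion is possible, for example after luminal ablation, and the evidence for leak is limited and qualitative, so measure it in your colony. Until then, report that the patches probably reflect doxycycline-independent recombination during pregnancy and do not establish basal origin.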